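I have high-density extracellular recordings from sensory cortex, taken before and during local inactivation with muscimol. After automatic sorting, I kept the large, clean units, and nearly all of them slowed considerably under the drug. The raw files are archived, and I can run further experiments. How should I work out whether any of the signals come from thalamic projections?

Slowing does not rule out a thalamic source. Inactivating cortex can remove about 80% of an incoming axon's spikes, although well-silenced local cells lose almost everything. Here is how I would proceed.

First, redo your curation. Axonal signals are about half the size of somatic ones and may be flagged as multiunit, so you may have thrown them away.

Next, average each cluster's raw spike-band signal over the whole probe. Correct the channel timing offsets and view several milliseconds at a scale clipped near 5 µV. Seek a sharp spike and then a broadly distributed second peak outlasting 1 ms. Narrowness alone is insufficient.

Then express each stable unit's drug-period rate as a fraction of baseline. Where the surrounding cells are practically mute, provisionally accept units that have that waveform and retain distinctly more than those cells. Leave contradictory cases unlabeled.

Finally, in new experiments, silence the corresponding thalamic nucleus after the cortex and verify that the surviving spikes disappear. Results differ across laboratories, so use those verified units to learn how much suppression occurs under your conditions.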